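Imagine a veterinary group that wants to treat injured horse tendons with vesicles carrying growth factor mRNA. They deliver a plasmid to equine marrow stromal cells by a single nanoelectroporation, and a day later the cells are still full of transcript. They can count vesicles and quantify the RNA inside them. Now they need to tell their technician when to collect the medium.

You might allow a day for packaging, but vesicle mRNA can peak with cellular mRNA, near eight hours, and be falling when particle release peaks, near twelve. Waiting then adds mostly empty vesicles. Those times are not established for horse cells, so measure them. Collect and replace the medium every four hours from the pulse through hour thirty-two, counting transcript copies and particles in each portion. Divide cumulative copies by cumulative particles to follow the pool's loading. Keep the early portions, and stop once later ones contribute many particles but little message.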